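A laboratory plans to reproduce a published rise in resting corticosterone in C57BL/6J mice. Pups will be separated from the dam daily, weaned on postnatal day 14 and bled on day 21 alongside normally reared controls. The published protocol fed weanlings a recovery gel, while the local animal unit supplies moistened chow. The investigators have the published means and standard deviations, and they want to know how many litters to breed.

Settle the diet before calculating anything, because it can decide whether corticosterone rises at all. Pups on moistened chow tend to stay near control weight and corticosterone. Pups on low-protein, vitamin-free gel alone grow poorly and have higher corticosterone, possibly through malnutrition. Discounting the published effect therefore fails, since chow may leave nothing to detect.

To reproduce the rise, match the gel formulation, amount, feeding window and access to chow. Agree on humane endpoints for poor growth, and describe the model as combined separation and nutritional stress. To study separation with adequate nutrition, keep the chow and consider behavior or stress reactivity as the primary outcome.

The evidence is limited to one strain at day 21, so pilot several control litters and several separated litters on each candidate diet. For 80% power at a two-sided α of 0.05, each group needs about 16 × (SD/difference)² litters, where SD is the standard deviation of litter means. If the pilot difference is near zero, change the diet or the outcome.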